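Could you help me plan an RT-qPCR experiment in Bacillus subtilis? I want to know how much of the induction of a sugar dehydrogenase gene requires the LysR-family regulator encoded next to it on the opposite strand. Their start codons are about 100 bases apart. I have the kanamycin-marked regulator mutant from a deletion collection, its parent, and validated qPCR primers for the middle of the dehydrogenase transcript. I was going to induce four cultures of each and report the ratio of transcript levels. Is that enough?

Before extracting RNA, find out which bases the mutant has lost. Collection deletions follow the gene boundaries accepted when they were made, and yours could include the dehydrogenase promoter. The transcript could then vanish even if the regulator plays no part. Your amplicon would still be in the genome, and all four cultures would agree, so nothing would look wrong.

1. Look up the construction primers and locate their homology arms in the parent genome. Everything between the arms was replaced. If there are no records, sequence both cassette junctions.

2. Lay that interval over the current annotation of both strands, checking coding sequences, ribosome binding sites, promoters and regulator binding sites.

3. If it reaches the dehydrogenase gene or its control region, describe the strain as a combined disruption that cannot measure regulation. Removing the marker will not bring the DNA back.

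4. In that case, make a smaller deletion within the regulator's coding sequence, leave the intergenic DNA intact, and sequence the junctions. If the promoter's limits are uncertain, begin one version just after the start codon and another farther in. Agreement supports regulation, while disagreement points to a local effect or leftover regulator function.

5. Induce the verified strains alongside the parent and a dehydrogenase knockout lacking your amplicon, which sets the background. Add an unrelated mutant with the same cassette to control for the marker. If you also score growth, include knockouts of co-regulated genes.

6. Convert Cq values to normalized linear quantities. The dependent fraction is (parent − clean regulator knockout) / (parent − dehydrogenase knockout). This assumes equal background in all strains, which a double mutant lets you check.

7. Supply the regulator alone on a plasmid. It should restore induction in a clean deletion, but it cannot repair a missing promoter.

The last two steps rest on general genetic reasoning, so confirm that the controls behave as expected in your hands.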